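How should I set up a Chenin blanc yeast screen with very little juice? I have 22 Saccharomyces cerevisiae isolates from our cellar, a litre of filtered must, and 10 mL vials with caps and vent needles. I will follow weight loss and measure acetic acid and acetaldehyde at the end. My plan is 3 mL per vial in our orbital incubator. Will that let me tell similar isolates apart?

**Best answer:** Use 5 mL and switch the shaker off. That is the most repeatable setup tested in these vials. Shaking makes replicates disagree, probably by letting in oxygen. At 5 mL it usually lowers acetic acid, but at 3 mL it sends acetic acid and acetaldehyde far above wine levels. Your mean CO2 curves could still match a larger shaken fermenter, so they won't alert you.

Results differ between labs, so first try about four isolates, six vials each per setup, and keep the setup with the lowest within-isolate standard deviations relative to the means.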